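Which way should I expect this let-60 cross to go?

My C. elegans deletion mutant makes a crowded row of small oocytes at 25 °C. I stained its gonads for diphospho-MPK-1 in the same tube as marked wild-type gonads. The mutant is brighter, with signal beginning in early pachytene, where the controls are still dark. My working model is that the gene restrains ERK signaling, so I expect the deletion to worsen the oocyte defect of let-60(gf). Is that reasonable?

Yes, that is the prediction to make. Brighter staining is a poor guide when the extra signal is confined to the gonad loop and the oocytes are normal. Loss of rskn-1 looks like that, and it suppresses activated Ras. Small oocytes alone would also be weak evidence, since they can form with normal MPK-1 phosphorylation.

Your signal, however, begins in early pachytene. Precocious activation there is thought to be how activated Ras speeds meiotic progression and produces small oocytes. Your mutant has both the relevant change in staining and the matching phenotype, and sharing a tube with the controls makes a staining artifact unlikely.

Go ahead with increased signaling as your model. Build the double mutant and grow it beside wild type and both single mutants at 20 and 25 °C. Measure oocyte size in adults of the same age. Enhancement would appear as smaller oocytes or more affected gonad arms than in either parent, and it may be easier to see at the temperature where the parents are less affected.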